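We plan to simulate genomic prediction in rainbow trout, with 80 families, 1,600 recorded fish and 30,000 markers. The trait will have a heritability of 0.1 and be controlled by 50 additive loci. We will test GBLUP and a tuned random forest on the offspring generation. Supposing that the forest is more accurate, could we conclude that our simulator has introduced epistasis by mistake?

Best answer: Your two models differ in more than their ability to fit interactions. They also differ in how they share attention among inputs, and your signal comes from very few sources. In such a problem, a learner that singles out strong inputs can win even when their effects simply add up.

GBLUP assigns one prior variance to all 30,000 markers. Trees can keep returning to those near the several loci that supply much of the variance, which is probably why forests do well on sparse traits. Reading a win as epistasis could send you hunting for a nonexistent bug, or make you discard a sound result.

So no, you couldn't conclude that. In livestock simulations with about 50 QTL, forests can beat GBLUP under pure additivity, especially with 1,000–2,000 records and a heritability of 0.1. I suspect the same for trout, although family structure and linkage disequilibrium may move the threshold. Confirm additivity directly by checking that each genetic value equals the sum of its locus effects. Then nest your 50 loci within sets of 100 and 5,000, hold heritability constant, and compare both models on the same 20 replicates. If QTL number is responsible, the forest should decline and lose its lead while GBLUP stays nearly level.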